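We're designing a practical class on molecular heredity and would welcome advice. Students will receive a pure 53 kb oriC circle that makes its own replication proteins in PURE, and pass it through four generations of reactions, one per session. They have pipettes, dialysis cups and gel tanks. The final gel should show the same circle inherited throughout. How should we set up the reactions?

Your lineage will live on pooled proteins, and pooling lets a stripped-down descendant outbreed the complete ancestor. Such a descendant can only win once it has appeared, however, so a brief lineage may survive if that event is made rare.

Here the descendants are smaller circles, probably from breakage followed by religation. In unmodified mix, students would see them in the later sessions and conclude that heredity fails without cells.

Your equipment is sufficient, because crowding suppresses these products in bulk for about five rounds. Prepare both the reaction mix and the outer buffer with 8% (w/v) dextran 200,000, and use them at every session. Incubate for nine hours at 37°C, and dilute back to 50 pM at each transfer. Rehearse all four rounds beforehand, since the first two can look fine either way.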